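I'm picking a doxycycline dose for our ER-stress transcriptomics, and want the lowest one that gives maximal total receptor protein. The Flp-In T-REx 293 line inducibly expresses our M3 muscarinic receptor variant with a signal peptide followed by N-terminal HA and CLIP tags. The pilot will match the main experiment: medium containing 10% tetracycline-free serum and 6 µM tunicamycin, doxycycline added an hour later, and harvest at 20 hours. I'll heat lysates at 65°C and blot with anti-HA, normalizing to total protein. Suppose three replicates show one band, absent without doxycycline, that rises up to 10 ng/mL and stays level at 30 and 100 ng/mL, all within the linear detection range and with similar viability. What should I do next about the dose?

The pilot matches the main experiment in serum, tunicamycin, timing and harvest, and the target is total receptor protein. Across three replicates, the band rises up to 10 ng/mL and stays level over a further tenfold range. The question is whether anything besides receptor abundance changes with dose and could flatten that curve.

Detection is within the linear range, so blot saturation is not the explanation. Viability is similar, which argues against loss of the highest expressers, and total-protein normalization avoids relying on a housekeeping protein during ER stress. The band is absent without doxycycline, supporting both its identity and low background induction.

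Tunicamycin should block receptor glycosylation and may reduce surface delivery, but a lysate blot includes intracellular receptor. Every dose receives the same treatment before induction, so the receptor populations should be comparable, consistent with the single band. Stress may cap translation or increase degradation, but that ceiling will also apply in the main experiment and is therefore the relevant one.

The HA tag follows the signal peptide, so normal signal cleavage should leave it attached. Heating can aggregate membrane receptors, even at 65°C, but all samples are heated alike, and a constant fractional loss would not move the plateau. To hide a real increase, aggregation or tag removal would have to cancel the extra receptor at both higher doses. With no reported smear or additional band, I have no good reason to suspect that.

The true start of the plateau might lie somewhat below 10 ng/mL, between tested doses. Locating it more finely would save very little doxycycline while making expression more sensitive to small dosing errors.

I would adopt 10 ng/mL and proceed to the transcriptomics, keeping a tunicamycin-treated group without doxycycline so that induction is read against the same stress background. I am confident that this is the lowest tested dose giving maximal total receptor under these conditions, and I would not run another titration.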